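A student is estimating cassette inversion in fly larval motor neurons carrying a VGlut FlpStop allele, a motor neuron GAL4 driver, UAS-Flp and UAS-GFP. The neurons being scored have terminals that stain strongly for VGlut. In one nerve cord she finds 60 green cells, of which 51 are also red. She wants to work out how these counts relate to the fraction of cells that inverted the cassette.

A green cell appears red only if its cassette inverts and the reporter is then detectably expressed. Thus the labelled fraction equals p × q, where p is the inversion probability and q is the probability of detection after inversion.

When a cell silences the host gene, q may approach zero despite GAL4, making counts uninformative. These neurons make VGlut, so the locus is active and q should be near one.

The ordinary calculation therefore applies. She reports 51/60, or 85%, as a lower bound on inversion and repeats it across larvae.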